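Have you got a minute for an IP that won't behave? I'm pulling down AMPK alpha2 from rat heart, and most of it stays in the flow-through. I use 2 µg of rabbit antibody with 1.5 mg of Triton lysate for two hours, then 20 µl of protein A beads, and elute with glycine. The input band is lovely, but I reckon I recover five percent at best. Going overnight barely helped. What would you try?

My best bet is that the antibody binds native alpha2 poorly, or that there's too little of it for that much heart lysate. Since overnight barely helped, time isn't the limit.

Try 2 µg of antibody against 150, 500 and 1,500 µg of lysate, and blot equal fractions of input, flow-through and eluate. If depletion improves with less lysate, you're short of capacity, so use 200 to 500 µg or scale up the antibody. If it stays poor throughout, the epitope is probably masked in the heterotrimer. Switch to an alpha2-specific antibody against another region, ideally one validated for IP kinase assays.

Check the flow-through for rabbit IgG too. Your 20 µl of beads should have ample capacity, so substantial unbound antibody calls for fresh beads and better mixing. Also boil the beads in sample buffer after the glycine step. Poor elution can't explain the flow-through, but it could be costing you some of what you capture. If so, elute in SDS for blots, or assay activity directly on the beads.

If you only need the subunit itself, a fallback is to heat the lysate in 1% SDS and dilute tenfold into Triton buffer before the IP. Use a conformation-specific secondary, since alpha2 at 63 kDa runs close to the heavy chain.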